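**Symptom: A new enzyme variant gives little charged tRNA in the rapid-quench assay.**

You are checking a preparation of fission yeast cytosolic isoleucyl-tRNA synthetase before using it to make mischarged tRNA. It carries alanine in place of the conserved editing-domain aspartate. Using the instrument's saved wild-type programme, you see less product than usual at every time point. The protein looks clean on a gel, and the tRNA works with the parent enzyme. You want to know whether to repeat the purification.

**Possible cause:** The programme may end before the mutant has finished. Although the editing site is far from the synthetic site, this substitution can slow synthesis severalfold. A truncated curve makes a low rate hard to distinguish from a low yield. Normal transfer in the equivalent *E. coli* mutant is no assurance for another orthologue.

**Remedy:** Retime the assay before discarding the protein.

1. Allow for anything from unchanged to fivefold slower transfer. For a eukaryote-like bacterial enzyme, the starting guess would be one third of the wild-type rate.
2. Preform the enzyme-bound adenylate and mix it with limiting labelled tRNA. A steady-state assay cannot replace this, because product release may limit turnover.
3. Calculate the wild-type half-life as 0.693/k. Quench one sample at three half-lives and another at about forty.
4. Subtract background and divide the early signal by the late one. This fraction, f, is about 0.88 for unchanged transfer and 0.5 for threefold slowing.
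5. Calculate the mutant's rate as k = −ln(1 − f)/t, using the earlier time. Reprogramme the instrument for 0.25, 0.5, 1, 2 and 4 mutant half-lives.
6. Fit y = y₀ + A(1 − exp(−kt)), including the endpoint, and check that the curve levels off.
7. Repeat with twice the enzyme. An unchanged k excludes rate-limiting binding. If k rises, increase the enzyme concentration and check again.

**Reading the outcome:** A normal plateau with a lower, concentration-independent k indicates slower transfer, which alone is no reason to repurify. If the plateau itself stays low, check the amount of active enzyme and adenylate. If you go on to measure valine transfer, compare it with isoleucine transfer in this same mutant.

**Caution:** Slower transfer itself is established for only one orthologue, and its mechanism is unknown. Report the rate you measure without a correction factor, and do not assume similar slowing for other substitutions or synthetases.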